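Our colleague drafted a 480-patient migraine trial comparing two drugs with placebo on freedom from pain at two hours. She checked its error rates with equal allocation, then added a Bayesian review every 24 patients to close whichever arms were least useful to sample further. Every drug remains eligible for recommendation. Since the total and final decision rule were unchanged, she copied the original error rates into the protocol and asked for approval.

A response rate based on eight patients can be badly misleading, and closing that arm leaves it uncorrected. This is probably why dropping arms by expected loss can push familywise error above target despite an unchanged total and final rule. The copied rates therefore cannot stand. She should simulate all arms at the placebo rate, with dropping active and the total fixed, and enlarge the first stage by 24 patients at a time until error meets its target. Only afterwards should she check power, tune any stopping threshold and validate on fresh simulations.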